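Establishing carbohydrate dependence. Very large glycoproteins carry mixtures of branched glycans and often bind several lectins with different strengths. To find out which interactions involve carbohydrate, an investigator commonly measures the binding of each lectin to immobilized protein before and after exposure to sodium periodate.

The signals can move in opposite directions, because periodate cleaves only residues with vicinal diols. Strong binding to terminal sugars usually declines, whereas weak binding may grow, possibly because resistant inner residues become accessible. On galactose-rich hemocyanins, anticipate less mannose receptor binding but more macrophage galactose lectin binding, although PNGase F tends to leave the latter unchanged. Other proteins may differ, so compare several periodate doses with mock-treated and digested samples. Verify increases using EDTA and sugar competition. Binding that outlasts oxidation may still depend entirely on carbohydrate.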